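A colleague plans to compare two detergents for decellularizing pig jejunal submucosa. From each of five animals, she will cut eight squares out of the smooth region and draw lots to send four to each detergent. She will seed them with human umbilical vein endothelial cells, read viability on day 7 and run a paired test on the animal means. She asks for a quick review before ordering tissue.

Each viability reading reflects both the detergent and the tissue under the cells. Endothelial cells can survive much better on smooth submucosa than on the wrinkled region beside it, so a comparison misleads when each detergent gets a different region, as can happen with lengthwise halves.

Her squares all come from the smooth region and are assigned by lot, so region cannot favor either detergent. She should run the paired test as planned and report the result as applying to smooth tissue.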